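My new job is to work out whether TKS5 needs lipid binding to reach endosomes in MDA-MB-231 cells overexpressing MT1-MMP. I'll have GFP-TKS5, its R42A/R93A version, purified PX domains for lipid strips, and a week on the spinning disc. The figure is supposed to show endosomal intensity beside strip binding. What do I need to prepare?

I need the singles, because the double removes two functions and would have me blaming lipid for everything. R42A loses strip binding but keeps MT1-MMP association and most endosomal signal. R93A still binds strips fairly well, yet association and recruitment are gone. PI3P does contribute, but the double can't tell me how much.

So each construct gets a strip, an MT1-MMP co-immunoprecipitation and endosomal intensity measurements at matched expression. I'll clone R42A to ask about lipid and R93A to ask about the partner before I start imaging.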